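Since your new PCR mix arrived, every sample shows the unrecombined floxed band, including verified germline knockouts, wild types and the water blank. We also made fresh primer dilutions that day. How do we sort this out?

A band in the water blank means contamination, most likely floxed amplicon or DNA in a shared reagent. The new mix, primer dilutions and dilution water are all suspects, so disregard those runs.

Run water blanks with all four combinations of new or trusted mix and new or freshly remade primers, using unopened water and filter tips. Include a known floxed control, added last. Whichever reagent the band follows should be discarded. If it follows the mix, test an unopened tube and request a replacement if that's positive too.

If every blank is positive, suspect the primer stocks or pipettes. Reorder primers and clean with 10% bleach, then water.

Once blanks are clean, aliquot reagents away from the gel area and repeat, re-extracting any knockouts or wild types still showing the band.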